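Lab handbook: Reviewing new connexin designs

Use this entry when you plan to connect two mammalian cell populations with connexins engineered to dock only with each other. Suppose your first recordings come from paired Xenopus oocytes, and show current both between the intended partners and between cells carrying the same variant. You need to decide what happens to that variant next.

1. Retest self-docking in HEK293FT cells, at doses covering and exceeding your intended expression, before any redesign. Self-coupling seen in oocytes can be undetectable in mammalian cells. That observation comes from one variant in one oocyte batch, so let your own retest decide.

2. Include wild-type and partner controls, and inspect membrane localization. A broken assay or stranded protein would otherwise pass for selectivity.

3. Co-culture green-tagged and far-red-tagged populations, and score 100 × dual-labelled cells / all labelled cells by flow cytometry, excluding doublets. Run incompatible pairs too, because background is roughly 1–3%.

4. Confirm by dual patch clamp in Cx43/Cx45 double knockouts, against Cx36 and untransfected controls. Label and pick pairs identically across transfected groups, since unequal selection can flatter the design.

5. Express each variant on both sides of the circuit in vivo, beside untreated and intended-pair animals, to learn whether one variant alone has an effect.

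6. Redesign if mammalian self-coupling persists at the required expression. If only the intended pair couples and alters the circuit, approve it for the range tested.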